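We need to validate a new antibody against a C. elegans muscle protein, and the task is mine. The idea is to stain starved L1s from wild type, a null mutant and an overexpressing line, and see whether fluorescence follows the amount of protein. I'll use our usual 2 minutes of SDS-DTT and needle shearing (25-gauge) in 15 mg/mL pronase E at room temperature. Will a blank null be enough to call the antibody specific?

I should establish the pronase time for each strain before believing any blank. A null that never opened would make even a nonspecific antibody look good, and copying the wild-type time wouldn't rule that out. The spread between strains, about 7 to 30 minutes, is only an informal observation, so my three may turn out alike.

To find out, I'll digest two pellets per strain on each of two days, blinded, with equal ages, equal volumes of no more than 40 µL, and the same reagents and shearing. I'll inspect 1–2 µL under the dissecting scope at 5 minutes and every few minutes afterward. The first rise in fragments and free cells is my cue to add nine volumes of egg buffer per volume of pronase. Consistent times will let me use a timer with occasional checks, while inconsistent ones mean following each tube.

I'll accept a blank null as evidence of specificity only when its muscle cells are still there and an established control antibody stains the inside of those same larvae.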